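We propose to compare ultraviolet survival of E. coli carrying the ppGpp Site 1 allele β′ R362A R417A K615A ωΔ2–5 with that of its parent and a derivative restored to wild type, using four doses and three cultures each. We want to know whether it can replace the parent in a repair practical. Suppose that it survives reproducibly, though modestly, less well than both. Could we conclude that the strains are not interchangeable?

I paused at a modest phenotype from a few substitutions, since partial inactivation can make an important function appear minor. This allele leaves most of the guanine pocket in place and probably retains some binding. It is substantially less sensitive than β′ K615A I619A D622A Q623A, so it would be a poor measure of the site's full contribution.

Your question, however, is only whether this particular strain behaves like its parent. Leftover binding would bring the two closer together. A deficit that shows despite it is still a deficit, and the restored derivative ties that deficit to the allele.

The conclusion would stand. Go ahead with these three strains and, if the result is as supposed, keep the parent for the practical.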